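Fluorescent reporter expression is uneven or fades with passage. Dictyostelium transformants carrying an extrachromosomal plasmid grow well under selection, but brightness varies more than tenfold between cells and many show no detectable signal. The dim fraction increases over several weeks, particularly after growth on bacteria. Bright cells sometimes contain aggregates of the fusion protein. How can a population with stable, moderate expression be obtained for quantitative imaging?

The most reliable fix is to integrate the construct and pick clones. Extrachromosomal plasmids vary in copy number between cells, and selection is usually absent or ineffective on bacteria, so dim cells accumulate. The aggregates probably reflect overexpression.

I would use a single-copy knock-in at act5 for uniform expression, or tag the endogenous gene if native levels matter and are bright enough. Random integration by REMI is a good alternative, although you will need to screen more clones. Favour hygromycin or blasticidin, since G418 tends to select for high copy numbers with conventional integrating vectors.

Clone by limiting dilution and screen 12 to 24 lines for a narrow, moderate brightness distribution, correct localisation and normal growth. Confirm targeted insertions by PCR and full-length protein by western blot. If aggregates persist at low expression, use a monomeric fluorophore or move the tag to the other end. Freeze plenty of early vials and return to them every three to four weeks.

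For imaging in the meantime, thaw an early stock and grow it axenically under continuous selection, typically 10 µg/mL G418 or 50 µg/mL hygromycin. Sort the middle of the brightness range and image within a few days, as the spread will return. Use a preset intensity window for analysis, and give cells a few hours in low-fluorescence medium first to reduce background.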